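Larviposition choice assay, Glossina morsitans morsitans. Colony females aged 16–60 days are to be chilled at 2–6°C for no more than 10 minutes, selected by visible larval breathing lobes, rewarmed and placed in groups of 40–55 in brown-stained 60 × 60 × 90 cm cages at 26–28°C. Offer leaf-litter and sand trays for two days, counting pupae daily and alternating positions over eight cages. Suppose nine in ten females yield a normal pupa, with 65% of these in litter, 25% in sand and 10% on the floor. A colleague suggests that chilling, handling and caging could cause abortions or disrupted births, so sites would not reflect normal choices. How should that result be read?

If this assay gave a wrong answer despite alternating tray positions, the likeliest unseen step would be the handling shared by every female. Chilling or crowding could cause larvae to be expelled prematurely or dropped wherever the mother happened to rest. That should produce aborted larvae, failed pupariation and many offspring on the floor. Instead, nine in ten females yield a normal pupa, and nine in ten of those pupae are in trays. The chilling is brief, and visible breathing lobes select larvae already close to birth.

The size of the preference also limits the concern. For every 100 females, roughly 59 pupae are in litter, 23 in sand and 9 on the floor. Even assigning all floor pupae and all ten missing offspring to sand leaves litter ahead by about 59 to 42. Subtler stress cannot be excluded, but indiscriminate deposition would tend to even out the trays and would not readily create this bias.

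The result should be read as a real preference for leaf litter over sand under these cage conditions, at about 2.6 to 1, or 72% of pupae found in trays. Handling-related disruption is too small to overturn it, although the exact proportions need not hold in the field.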